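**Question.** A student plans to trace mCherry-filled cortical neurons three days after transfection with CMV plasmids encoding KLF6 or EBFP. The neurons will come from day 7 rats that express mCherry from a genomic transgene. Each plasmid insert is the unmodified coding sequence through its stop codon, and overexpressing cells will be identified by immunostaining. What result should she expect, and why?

**Model answer.** When a test protein and a fluorescent marker are made in one cell, it matters whether they are linked, since linkage can reduce activity unpredictably. KLF6-2A-mCherry can lose most of its growth effect even though VP16-KLF7 works in that form. This is why KLF6 is normally supplied untagged, at four parts to one of any reporter plasmid.

The mechanism is unknown, but the penalty belongs to the linked construct, and there is none here. The mCherry comes from a chromosome, while KLF6 is made from its own transcript and ends at its natural last residue.

She can proceed as planned and expect the ordinary effect of untagged KLF6 at this age, with neurites roughly 40% longer than those of the EBFP controls.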